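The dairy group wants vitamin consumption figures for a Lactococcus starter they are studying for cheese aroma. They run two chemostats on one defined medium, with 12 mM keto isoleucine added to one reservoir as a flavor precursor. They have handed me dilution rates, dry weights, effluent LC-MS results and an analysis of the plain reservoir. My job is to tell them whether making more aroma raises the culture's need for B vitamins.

The tempting shortcut is to use the plain reservoir as both inlets. But keto isoleucine can deplete riboflavin in sterile medium, perhaps by half or more, and I would credit that to the bacteria. Thiamine should hold steady despite forming adducts. The limited evidence comes from mammalian medium, so I will quantify riboflavin in each reservoir, fresh and aged, by standard addition. Consumption is dilution rate × (own inlet − effluent)/biomass concentration, corrected for loss under sterile vessel conditions. If the reservoirs differ, I will request a riboflavin-matched run before blaming aroma production.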